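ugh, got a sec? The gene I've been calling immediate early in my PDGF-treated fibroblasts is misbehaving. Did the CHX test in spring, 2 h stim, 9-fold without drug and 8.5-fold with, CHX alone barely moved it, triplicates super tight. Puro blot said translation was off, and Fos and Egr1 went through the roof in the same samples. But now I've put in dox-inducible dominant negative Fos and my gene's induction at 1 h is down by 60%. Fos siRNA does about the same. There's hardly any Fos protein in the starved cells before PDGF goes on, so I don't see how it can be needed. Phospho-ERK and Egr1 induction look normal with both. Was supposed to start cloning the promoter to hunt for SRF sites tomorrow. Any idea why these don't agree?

Both results can be right. My bet is that your gene is a second phase gene that needs newly made Fos for full induction, and the 2 h CHX test missed it. Fos protein appears within about 30 to 60 minutes, so it needn't be there beforehand. CHX removes it, but also stabilises short-lived mRNAs, activates stress kinases and prevents transcriptional shutoff, so RNA could lag at 1 h and catch up by 2 h. Tight triplicates, a good puro blot and little effect of CHX alone can't exclude that. Merely equal induction while Fos and Egr1 were superinduced is another hint.

To check, I'd run one time course at 0, 15, 30, 60 and 120 minutes, with and without CHX and Fos knockdown, measuring intronic and mature RNA. Include CHX alone at each time, and use DNase and no-RT controls.

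- If CHX cuts the early induction by about 20% or more, call it probable second phase, even if it catches up. Over 80%, with no effect of CHX alone, makes it clear.
- If the first rise is normal with CHX and with knockdown, but falls behind later after knockdown, it's an immediate early gene with Fos amplification. Knockdown should then make no difference in CHX.
- If knockdown lowers it from the start, even in CHX, suspect a little basal Fos or an indirect effect of prolonged AP-1 loss. A shorter dox induction helps separate those.

I'd get the 1 h CHX result before committing to an SRF hunt. You can still start cloning, but look for AP-1 sites as well. Check public Fos and SRF ChIP tracks before choosing the fragment, because AP-1 often acts at distal enhancers that a promoter construct would miss.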